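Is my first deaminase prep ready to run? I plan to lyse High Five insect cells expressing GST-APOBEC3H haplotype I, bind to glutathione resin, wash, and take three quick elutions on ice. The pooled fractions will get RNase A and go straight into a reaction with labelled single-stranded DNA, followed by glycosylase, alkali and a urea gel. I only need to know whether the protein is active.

Best answer: Your first look at activity comes after you have moved the protein from a solid support into solution, a move that your question doesn't require. Touchy enzymes sometimes fail to survive a change of surroundings, and without an earlier measurement they look as though they never worked.

For you, that could mean pooling three dead fractions from perfectly active resin and answering "no" when the truth is "yes". Your exact fusion can drop to undetectable activity on elution. The loss hasn't been quantified or explained, so don't count on speed or RNase to prevent it.

Leave the protein on the beads and assay them as soon as they're washed. Make a 50% slurry in reaction buffer, pipette 18 µL with a wide-bore tip, and add 2 µL of 1 µM DNA. Keep it from settling for two hours at 37°C, then spin and process the supernatant. E56A mutant beads and a tube without glycosylase should both give no product. If your signal is faint, try more or fresher beads, with RNase A in a parallel tube, but never call this enzyme inactive on the strength of an eluate.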